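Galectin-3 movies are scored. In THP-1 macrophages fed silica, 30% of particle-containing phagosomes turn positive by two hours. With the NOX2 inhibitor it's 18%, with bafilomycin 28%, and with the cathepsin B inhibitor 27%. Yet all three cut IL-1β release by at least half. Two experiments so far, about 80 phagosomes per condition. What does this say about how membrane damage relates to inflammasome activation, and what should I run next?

Damage alone looks insufficient for full IL-1β release. Bafilomycin and the cathepsin inhibitor probably act downstream or in parallel, although galectin-3 won't report how much leaks. NOX2 may contribute to damage, but 18% versus 30% is inconclusive with these numbers. Add two experiments, aiming for 200 to 300 phagosomes per condition overall, and compare by experiment.

The most informative next run is all three drugs against silica and nigericin (10 µM, one hour), which bypasses phagosomal damage. Add them after priming, and measure ASC specks, IL-1β and LDH, with pro-IL-1β and TNF as priming controls. A drug that also blocks nigericin has effects beyond the phagosome.

Adding an ASC reporter to your movies would show whether damage precedes specks. If your inhibitor is CA-074-Me, confirm genetically, since it hits several cathepsins.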